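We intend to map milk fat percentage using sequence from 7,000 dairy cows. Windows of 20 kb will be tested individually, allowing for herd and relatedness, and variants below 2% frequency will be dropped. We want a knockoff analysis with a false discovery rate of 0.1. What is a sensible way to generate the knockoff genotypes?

Notice that units inherited together will be judged separately. Each one's score then partly reflects the others, and a stand-in that loses some of that dependence sets too low a bar. In your herd, neutral windows sharing haplotypes with a milk fat variant could clear that bar and be mistaken for further causal sites.

With human sequence, hidden Markov model knockoffs scored by marginal p-values can exceed the target even with 50 states, for common and rare variants alike, probably by this route. Sequential regression knockoffs hold it there. For cattle, the failure is a suspicion and the remedy needs checking.

I would start with sequential regression. Group tightly linked variants, regress each on correlated neighbours outside its group and their existing knockoffs, and add shuffled residuals to the predictions. Then plant realistic effects in hundreds of simulated traits on your cows' genotypes, and run generator and test together. The proportion of selections containing no planted variant should average at most 0.1. Since linkage extends far in cattle, repeat the tally at several distance tolerances.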